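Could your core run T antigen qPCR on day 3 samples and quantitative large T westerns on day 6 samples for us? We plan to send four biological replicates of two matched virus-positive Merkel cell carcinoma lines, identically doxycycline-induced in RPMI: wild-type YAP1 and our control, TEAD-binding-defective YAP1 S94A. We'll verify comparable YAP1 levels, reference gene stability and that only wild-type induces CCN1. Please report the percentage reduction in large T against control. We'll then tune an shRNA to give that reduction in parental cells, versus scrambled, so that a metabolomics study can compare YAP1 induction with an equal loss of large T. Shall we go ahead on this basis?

The percentage we report would become the target for your shRNA, so its denominator matters. We would measure wild-type YAP1 against S94A, while you would measure knockdown against scrambled in parental cells. Those reductions are equivalent only if S94A cells contain about as much large T as parental cells do.

Your checks do not establish that. Comparable YAP1 levels exclude a dose difference, stable reference genes support the qPCR, and identical induction balances doxycycline between the two lines. Selective CCN1 induction shows that the mutant is defective at a TEAD target. However, S94A is still an overexpressed protein with intact WW and transactivation domains, able to engage other partners, and it could shift large T abundance in either direction without inducing CCN1. It is a good control for TEAD dependence but an unproven neutral baseline. If, for illustration, S94A lowered large T to 70% of parental and wild-type lowered it to 35%, we would correctly report a 50% reduction when the full loss was 65%. Your shRNA would be too weak, and metabolic effects of the extra large T loss would be credited to YAP1. The day 3 qPCR would not expose this, since it uses the same comparator.

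S94A may well prove neutral, but finding out takes a few extra lanes, whereas a wrong target would compromise the whole metabolomics study. Parental cells are the most useful reference because they are the cells you will knock down, and they avoid any leaky expression in uninduced lines.

We can go ahead with one addition: please send four replicates of parental cells, given the same doxycycline and harvested alongside the day 6 samples, for us to run on the same blots. If S94A matches parental within the precision to which you can tune the shRNA, use the reduction against S94A as planned. If it differs, tune to the reduction against parental cells, and use those cells as the baseline for YAP1 induction in the metabolomics too.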